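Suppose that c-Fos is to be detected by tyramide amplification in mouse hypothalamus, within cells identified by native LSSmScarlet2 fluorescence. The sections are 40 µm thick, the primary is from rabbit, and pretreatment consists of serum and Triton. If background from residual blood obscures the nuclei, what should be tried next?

The tempting fix is to inactivate the source of the background chemically. Such treatments are seldom selective, however, and may also disable a molecule that the measurement needs. Here the fix would be a peroxide block and the casualty LSSmScarlet2, giving clean sections in which activated cells seem to lack the reporter.

Choosing 0.3% peroxide over 3% is no safeguard. Fifteen minutes at room temperature can remove all fluorescence, even from LSSmScarlet variants bred for chemical stability.

First develop a section with tyramide but no HRP conjugate, to see whether endogenous activity is responsible. If so, improve the perfusion, or try a far-red fluorophore-conjugated secondary. Keep any tyramide development short and check reporter retention, since that buffer also contains a little peroxide. Should a block remain unavoidable, image the reporter beforehand and register those images to the c-Fos stain.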